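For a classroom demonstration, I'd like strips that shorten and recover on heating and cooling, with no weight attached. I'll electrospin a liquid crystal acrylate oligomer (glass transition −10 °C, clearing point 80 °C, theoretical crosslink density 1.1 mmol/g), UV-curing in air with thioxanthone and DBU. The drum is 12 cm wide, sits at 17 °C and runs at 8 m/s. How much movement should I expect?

Best answer: Most people would ask whether the network is too loose or too tight, but 1.1 mmol/g is inside the range where load-free motion is possible.

Timing is less certain. A soft material remembers the state it was in when it gelled, and keeping it cool postpones that moment as well as slowing its drift.

Your mesogens may thus lose much of their orientation before the acrylates tie them down. Around 30% strain is a best case, and you could get far less and wrongly fault the recipe.

With this chemistry, a drum at about 50 °C can yield better aligned, more distinct fibers, probably because crosslinking speeds up more than relaxation. Nobody can yet say how much movement that adds. Warm the surface with an infrared lamp, keep the chamber near 26 °C, and make one unheated batch for reference. Wash both in dichloromethane, check their birefringence, and cycle dried strips without load before choosing which to show the class.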